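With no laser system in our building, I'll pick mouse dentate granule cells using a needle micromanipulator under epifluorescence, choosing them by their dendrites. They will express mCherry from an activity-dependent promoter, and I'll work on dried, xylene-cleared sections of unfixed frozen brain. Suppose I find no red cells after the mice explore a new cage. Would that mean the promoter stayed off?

Soluble mCherry disappears from fresh-frozen mouse brain sections taken through air-drying, ethanol and xylene, whatever tool collects the cells afterward. A dark slide would therefore tell me nothing about my promoter. I'll test induction in paraformaldehyde-perfused tissue, and troubleshoot expression and imaging if that is dark too. For picking by shape, I need a transmembrane fusion such as ChR2-YFP, which still outlines granule cell bodies and dendrites after this treatment. I'll put that under my promoter and pilot it, sparsely expressed, on fully processed slides.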